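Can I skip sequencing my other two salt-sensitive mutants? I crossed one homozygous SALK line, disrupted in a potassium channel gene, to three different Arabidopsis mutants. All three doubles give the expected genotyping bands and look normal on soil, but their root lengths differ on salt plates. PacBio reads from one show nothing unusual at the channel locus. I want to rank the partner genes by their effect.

**Best answer:** No, sequence all three. A homozygous stock can contain versions of an insertion with and without a large neighbouring rearrangement, so your crosses may have fixed different ones. Genotyping bands would match, and an effect might appear only on salt, distorting your ranking.

Collect long reads from the seed batches you plated, and assemble the channel locus separately for each double. Across several hundred kilobases on either side, divide windowed depth by the genome-wide median. About 1 is normal, while 1.5 or 2 indicates a heterozygous or homozygous duplication.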